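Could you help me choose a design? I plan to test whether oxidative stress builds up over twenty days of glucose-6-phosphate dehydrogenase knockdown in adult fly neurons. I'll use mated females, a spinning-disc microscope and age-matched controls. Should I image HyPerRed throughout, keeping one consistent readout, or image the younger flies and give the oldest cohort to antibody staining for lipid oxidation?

Consider what your probe depends on: it is a protein made and kept by cells under a long metabolic insult. Broad treatments can change a reporter's output independently of what it reports. In yeast, for instance, mating pheromone somehow brightens fluorescent reporters even when their promoters aren't induced.

With your knockdown and HyPerRed, the error happens to run downward, so the oldest knockdown brains could appear to have less peroxide than controls. Long disruption of redox metabolism can abolish sensor fluorescence, on limited evidence and by an unproven mechanism. Controls fade less, so age matching won't save you.

Take the second design. Stain fixed day-20 brains for 4-hydroxynonenal and divide by N-cadherin in a defined region, reporting this as damage rather than peroxide concentration. Begin imaging around day five, including sensorless tissue. At every age, challenge each genotype with 600 µM peroxide followed by 10 mM pyruvate, adjusting these larval doses as needed. Compare only ages at which all groups still glow and respond.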